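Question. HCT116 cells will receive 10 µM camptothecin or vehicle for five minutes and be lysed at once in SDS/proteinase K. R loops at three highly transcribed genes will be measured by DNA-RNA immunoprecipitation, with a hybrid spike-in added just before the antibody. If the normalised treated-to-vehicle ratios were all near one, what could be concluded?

Model answer. Uneven immunoprecipitation is an unlikely explanation, because the spike-in corrects for it. However, the assay counts only structures that outlast extraction, and fragile ones may come apart while standards stay intact. Similarly, a yeast protein can form visible granules yet be missing from the isolated material, probably because it detaches during lysis.

Here, SDS denatures drug-trapped topoisomerase I before it can close its cuts. The permanent nicks probably let neighbouring hybrids unwind. Vehicle samples have few such nicks, so the ratio falls, and a value of one cannot exclude induction.

Since immediate lysis can erase a real gain, repeat with time for resealing: rinse off the drug, incubate in warm drug-free medium for about 15 minutes, then lyse. If a gain emerges, check that it predates recovery by crosslinking at the pulse's end and immunoprecipitating inactive RNase H1, which marks hybrids.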